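A quick look at the blot would suggest that the enzyme Akt does nothing to the makeup of a protein complex it binds. Fish out the complex, and its subunits appear together as usual. But Akt holds only a sliver of the supply. Fish out Akt instead, and the complexes that come with it show a substantial change.

The first measurement fails because the untouched majority sets the answer. That can happen wherever an effect occupies a small corner of what is measured.

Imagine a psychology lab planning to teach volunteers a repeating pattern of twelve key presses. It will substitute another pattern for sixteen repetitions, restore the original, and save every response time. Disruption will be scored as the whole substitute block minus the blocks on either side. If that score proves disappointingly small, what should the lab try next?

Before recruiting more people, it should ask where in the block the effect would be. Eye movements suggest that expectations start shifting within two or three repetitions. The opening trials are thus the counterpart of Akt's sliver, and the remainder probably dilute them. There is an extra loss here, since readjusting to the original probably slows the comparison block. A sharp but brief disruption could be written off as feeble.

The saved data allow a check. Choose an early window before looking, with two repetitions as a sensible but unvalidated default, and plot median correct response time for each repetition. Subtract the end of training from that window to estimate initial cost. If dilution is responsible, this should exceed the whole-block score. Then report adaptation, the early-to-late improvement beyond ordinary drift, and recovery after the original returns, as two further results.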